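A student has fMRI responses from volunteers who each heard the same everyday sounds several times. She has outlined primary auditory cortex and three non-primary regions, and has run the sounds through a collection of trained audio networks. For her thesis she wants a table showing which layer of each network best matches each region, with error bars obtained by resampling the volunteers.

**1. Would narrow error bars justify the table?**

No. Resampling changes the listeners while keeping the definition of a match fixed. Regression reweights units and can ignore features the brain lacks, whereas representational similarity analysis (RSA) counts those features against a layer. A best layer can therefore replicate almost perfectly across listeners yet move substantially when the metric changes. Neither metric is established as correct.

**2. What should she compute?**

She needs both assignments. For regression, she fits cross-validated ridge models from each layer's time-averaged activations to each voxel. The score is the squared held-out correlation divided by the product of the measured and predicted responses' reliabilities. For each participant, she takes the median best layer across a region's voxels.

For RSA, she computes one minus the Pearson correlation between patterns for every sound pair, in each layer and each participant's region. She picks the layer whose dissimilarities have the highest Spearman correlation with the region's and scores it on held-out sounds. Correlating each participant's dissimilarities with the others' average gives the ceiling.

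Keeping only networks that outpredict a spectrotemporal filterbank, she converts best layers to depth, (index − 1)/(number of layers − 1), and averages across participants.

**3. How does she decide what to claim?**

She correlates regression depths with RSA depths across network-region pairs, then compares that with each metric's agreement between independent halves of her participants. Poor agreement between halves indicates noise. Strong agreement between halves with much weaker agreement between metrics indicates metric dependence, which more volunteers are unlikely to cure.

Under each metric, she tests regional depth differences with paired signed-rank tests across networks and checks that permuting weights within layers removes the ordering. She plots primary against non-primary depth in adjacent panels, with one point per network. She names a layer outright only where the metrics agree and labels the other assignments by metric. Her main claim may be just the ordering of regions, and even that does not establish shared computation.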